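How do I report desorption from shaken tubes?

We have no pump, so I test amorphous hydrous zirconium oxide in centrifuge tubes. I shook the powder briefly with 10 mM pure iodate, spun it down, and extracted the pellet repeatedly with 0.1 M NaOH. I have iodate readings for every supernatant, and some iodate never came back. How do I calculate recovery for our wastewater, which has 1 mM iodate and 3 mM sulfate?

Readings like yours arise when concentrated iodate binds without competition, leaving some resistant to alkali. Weaker, sulfate-containing feed leaves little, plausibly because sulfate also contests the irreversible sites. Your residue therefore won't transfer as a proportion or as mmol/g.

Shake fresh powder with successive portions of wastewater until the concentration stops changing. Sum (initial − final concentration) × volume to get the amount bound. Rinse quickly, extract fully with 0.1 M NaOH, and divide extracted by bound. Expect almost full recovery, but verify over several acid-reconditioned cycles, because the evidence comes from columns.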